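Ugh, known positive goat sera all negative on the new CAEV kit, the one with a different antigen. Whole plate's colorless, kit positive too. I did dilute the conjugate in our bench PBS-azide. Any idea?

The azide is almost certainly the culprit. It inhibits horseradish peroxidase, the enzyme in most of these kits, and that would blank the whole plate. With the kit positive dead too, this run tells you nothing about the new antigen.

1. Discard the diluted conjugate and make it fresh in the kit's own diluent, using a clean reservoir. Use the kit wash buffer too. The stock should be fine unless azide got into it.
2. Before spending another plate, add about 10 µL of the fresh conjugate to 100 µL of TMB substrate. It should turn blue within a minute or two. If it doesn't, try another bottle of TMB to distinguish bad substrate from dead conjugate.
3. Run one fresh strip with the kit controls and a few known positive and negative sera, with reagents at room temperature. If that works, repeat the full set.

If the strip stays blank despite a good conjugate check, look for a dilution error or a missed or swapped reagent, then ask the supplier for a replacement.

The antigen only becomes a suspect if the kit positive recovers and your known positives stay negative. Small ruminant lentiviruses vary enough for kits to miss some genotypes, so in that case compare the same sera on the old kit or by immunoblot before switching.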